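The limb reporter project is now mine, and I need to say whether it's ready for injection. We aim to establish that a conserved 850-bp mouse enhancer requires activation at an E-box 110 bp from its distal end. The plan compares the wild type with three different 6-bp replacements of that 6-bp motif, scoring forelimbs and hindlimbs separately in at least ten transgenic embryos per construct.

A reviewer's first thought would be altered spacing, but six bases replace six, so nothing moves. What bothers me is that my three tests are really one kind of test: each leaves a defective patch attached to the machinery being measured. If such a patch can hold back the rest, every version may fail, even though the machinery could run without it.

For us, that would mean three blank mutants and an overstated claim that the E-box is necessary. I can't know that our enhancer does this. Still, a conserved limb enhancer can withstand deletion of a site at which several substitutions are fatal to its activity, possibly because they disturb the local protein complex.

So the plan needs two more constructs, lacking about 150 and 230 bp of the distal end, injected alongside the wild type. If these weaken too, I have support for activation. If they express while the replacements don't, I'll reverse about 60 bp around the E-box, both intact and mutated, and repeat with other breakpoints. Expression in both would favour disruption.

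Nor will I write off the activator on a working truncation, least of all if reversal rescues nothing. I'll first mutate flanking sites, alone and with the E-box replacement, watching for the gain in staining that would suggest a repressor.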